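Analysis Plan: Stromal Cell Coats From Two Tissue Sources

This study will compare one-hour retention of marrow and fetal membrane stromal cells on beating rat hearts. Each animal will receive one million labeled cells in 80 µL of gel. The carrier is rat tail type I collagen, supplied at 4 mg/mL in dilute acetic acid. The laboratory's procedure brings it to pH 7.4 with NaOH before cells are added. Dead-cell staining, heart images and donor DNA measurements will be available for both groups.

A hasty report might blame any cell loss on the NaOH and recommend omitting it, which would be wrong for this carrier. That concern belongs to PuraMatrix, a self-assembling peptide that clumps when neutralized in advance. More cells then die, and sonicating the clumps restores survival at the expense of retention on the heart. The carrier here is collagen, which stays workable when neutralized on ice and forms its fibrils on warming. Neutralization is part of its normal gelation, so the standard procedure will be followed.

1. All reagents will be chilled. Collagen volume will equal final volume × target concentration ÷ stock concentration, so a 400 µL batch at 3 mg/mL will take 300 µL of stock.
2. We will add 40 µL of tenfold phosphate-buffered saline and the supplier's specified amount of NaOH, then confirm a pH near 7.4.
3. Water will bring the volume to 360 µL, and five million cells in 40 µL of medium will be added last. The mixture will be kept cold and used promptly.
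4. A sample of each batch will be warmed to 37 °C to confirm that it sets. Dead-cell fractions will be compared with saline controls at 10 and 60 minutes.
5. Animals will be randomized to cell source. Each coat will receive the same setting time before the chest is closed.
6. Hearts will be collected one hour later and imaged by a blinded observer. Retention will be calculated as donor cells recovered ÷ cells applied × 100, using a separate DNA standard curve for each source.
7. We will report the difference in mean retention with a 95% confidence interval, treating the animal as the experimental unit and accounting for preparation batch.

Survival will be reported separately because donor DNA can come from dead cells. No unneutralized group is needed.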